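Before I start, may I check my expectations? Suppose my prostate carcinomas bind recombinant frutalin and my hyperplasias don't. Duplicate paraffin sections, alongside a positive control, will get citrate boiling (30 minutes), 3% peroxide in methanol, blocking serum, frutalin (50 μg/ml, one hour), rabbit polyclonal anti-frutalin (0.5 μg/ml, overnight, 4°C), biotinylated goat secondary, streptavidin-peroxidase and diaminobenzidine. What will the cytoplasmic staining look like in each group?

Let's begin with what makes the brown colour. Diaminobenzidine deposits wherever there is active peroxidase, so we need to ask what could put enzyme in the cytoplasm without frutalin. The tissue's own peroxidase should be dealt with by the peroxide in methanol.

Could the rabbit antibody bind prostate directly? A polyclonal can cross-react, but this one is raised against a plant protein and used at only 0.5 μg/ml after serum blocking. To mimic our result it would need to bind strongly and prefer carcinoma. That is unlikely, and ordinary stickiness would give a faint haze in both groups.

Then we have endogenous biotin, which citrate boiling can expose and streptavidin will detect. This is the more credible background, giving fine cytoplasmic granules. However, prostate usually gives much less than liver or kidney, and it would have to rival the amplified lectin signal to erase our contrast. If no frutalin bound at all, we'd expect largely blank epithelium, perhaps with weak granularity. The positive control can't reveal that background, so we can run a section of each tissue without frutalin, and add an avidin-biotin block if it colours.

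Given the binding you've supposed, we should see brown cytoplasm in the carcinoma cells, probably varying in intensity between glands and cases. The hyperplastic epithelium should be unstained or show only faint background, and the positive control should be brown.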